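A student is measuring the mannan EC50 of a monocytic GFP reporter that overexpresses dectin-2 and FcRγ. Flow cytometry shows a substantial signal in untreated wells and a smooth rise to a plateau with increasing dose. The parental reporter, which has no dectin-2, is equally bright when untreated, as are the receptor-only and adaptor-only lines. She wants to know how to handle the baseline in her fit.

Untreated fluorescence is the sum of reporter background, B, and any receptor-dependent contribution, R. When extra adaptor lets a lectin sense the culture's glycans, R lifts the engineered line above its parent, and prolonged sugar competition is warranted.

Here the parent supplies B, and the engineered line supplies B + R. They are equal, so R is approximately zero and there is no excess to compete away.

She can therefore treat the baseline as ordinary background and fit F = B + A·cⁿ/(EC50ⁿ + cⁿ), where c is concentration, A is amplitude and n is the Hill coefficient.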